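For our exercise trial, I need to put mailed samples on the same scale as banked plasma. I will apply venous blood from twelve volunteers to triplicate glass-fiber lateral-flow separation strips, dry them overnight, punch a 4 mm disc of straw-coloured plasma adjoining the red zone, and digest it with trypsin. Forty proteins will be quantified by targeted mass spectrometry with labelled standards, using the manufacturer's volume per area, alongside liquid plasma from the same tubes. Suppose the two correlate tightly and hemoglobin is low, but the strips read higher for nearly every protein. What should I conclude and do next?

A rise shared by nearly all forty proteins suggests a common scaling error. Tight correlation shows that the strips preserve ranking, but says little about absolute concentration. Low hemoglobin argues against red cell leakage, which would anyway inflate only certain proteins, and using the same tubes removes differences in collection. The labelled standards should cancel ion suppression. They would not cancel better digestion of dried protein, and glass could adsorb some standard if the two meet, although I would expect both effects to vary considerably between peptides.

The glass fiber does more than hold back cells. It is also a wick, an evaporating surface and a weak chromatographic medium, so protein need not end up evenly spread along it. Plasma can keep moving as it dries, and proteins can be retarded relative to water. My disc always comes from beside the red zone, where the protein per area may differ from the manufacturer's average. Triplicates punched at the same spot would agree beautifully while sharing that bias. I think this is the likeliest explanation, though I cannot yet distinguish a gradient from a nominal volume that is simply too low.

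The distinction matters because a fixed correction would handle a wrong volume, whereas a gradient could shift with drop size and hematocrit. Exercise changes hematocrit, so the error might masquerade as a trial effect. Normalising to total protein would also erase real hemoconcentration.

For now I will conclude that the strips track plasma but are not on its scale, and apply no correction. I will run fresh strips from volunteers spanning the hematocrit range and assay consecutive discs from the red boundary to the plasma front. Beside them I will digest blank discs loaded with a measured volume of matching plasma. If those also read high, the fault lies in digestion or standard recovery. Otherwise, a flat profile would justify recalibrating the volume per area, while a sloping one would mean extracting the whole plasma zone and calibrating that against liquid plasma.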